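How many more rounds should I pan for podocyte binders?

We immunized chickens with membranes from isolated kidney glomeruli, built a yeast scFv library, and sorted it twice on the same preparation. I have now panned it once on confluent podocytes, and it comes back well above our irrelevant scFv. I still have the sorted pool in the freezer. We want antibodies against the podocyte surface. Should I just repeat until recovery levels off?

Best answer: Go back to the frozen pool. Glomerular membranes can carry basement membrane, so your library may hold more extracellular matrix binders than surface binders. Cultured podocytes lay down matrix too, which lets both kinds beat your control.

Subtract on podocyte-made matrix in every round, including the first. A collagen coating lacks most of the relevant antigens.

Grow podocytes to 90% confluence, then give them 4–6 days with a tolerated dose of 500 kDa dextran sulfate. Remove the cells briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, rinse thoroughly, and confirm that matrix remains.

Work at 4°C in PBS with 1% BSA. Rock induced yeast on blocked matrix for two hours, then move the unbound yeast and two washes onto blocked live podocytes for another two. Wash three times, scrape, and regrow.

Count colonies from both surfaces, dividing yeast recovered by yeast applied for each. Stop when cell recovery clearly exceeds both matrix recovery and your control. The evidence for subtraction is thin, so let these counts guide you, and drop it if matrix binding is already at background.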